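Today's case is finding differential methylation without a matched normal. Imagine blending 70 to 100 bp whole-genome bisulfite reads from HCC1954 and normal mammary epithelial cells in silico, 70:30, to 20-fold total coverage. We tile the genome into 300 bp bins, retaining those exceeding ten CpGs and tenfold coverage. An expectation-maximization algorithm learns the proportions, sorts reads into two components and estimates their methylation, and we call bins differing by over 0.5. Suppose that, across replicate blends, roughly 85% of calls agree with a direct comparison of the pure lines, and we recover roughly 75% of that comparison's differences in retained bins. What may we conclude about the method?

Your algorithm responds to reads within a bin falling into more and less methylated groups. At this CpG density, a read covers roughly three or more sites, usually enough to separate strongly different states. The unequal 70:30 ratio then tells it which group belongs to which line.

Allele-specific methylation or heterogeneity within either line can also produce two groups of reads, so you would get some calls even if the lines did not differ. Those calls would mostly fail the pure-line comparison, however. With 85% agreement, these and other false calls together amount to about 15%, so they cannot explain the result.

HCC1954 is also highly aneuploid, which moves the local ratio away from 70:30. Halving its relative copy number gives roughly 54:46, where the components can easily be swapped. Together with only about sixfold average coverage of the normal component, that probably explains some errors, but the cost is already included in your figures.

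You may conclude that the method recovers most large methylation differences in CpG-rich, adequately covered bins without a separate normal, with roughly 85% precision and 75% sensitivity against the direct comparison at this ratio and depth. That is a sound proof of principle. It does not yet establish performance in CpG-poor regions, for smaller differences, in near-equal mixtures or in tumours containing several normal cell types.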